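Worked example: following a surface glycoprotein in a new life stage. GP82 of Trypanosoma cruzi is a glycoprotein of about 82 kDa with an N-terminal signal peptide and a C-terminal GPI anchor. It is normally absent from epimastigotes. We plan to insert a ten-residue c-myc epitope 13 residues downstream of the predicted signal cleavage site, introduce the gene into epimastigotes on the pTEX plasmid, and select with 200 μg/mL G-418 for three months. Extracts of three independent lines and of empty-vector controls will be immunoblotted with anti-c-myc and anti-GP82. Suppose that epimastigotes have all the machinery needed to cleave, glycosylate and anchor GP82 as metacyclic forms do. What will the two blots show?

Both blots should show a band at about 82 kDa in all three transfected lines, and neither should show that band in the empty-vector controls.

Native GP82 is restricted by stage largely through regulation of its messenger RNA. In pTEX, the coding sequence is flanked by housekeeping GAPDH sequences that support expression in epimastigotes, and G-418 selection maintains the plasmid. Given the necessary machinery, the protein will enter the endoplasmic reticulum, lose its signal peptide, become glycosylated and receive its GPI anchor.

Might a tag so near the cleavage site upset this processing or the folding that follows? Signal peptidase mainly recognises the residues just before the cut, with some influence from the first few after it. An insertion 13 residues downstream leaves these intact, along with the hydrophobic targeting sequence and the distant C-terminal anchor signal. A short, hydrophilic epitope near the end of the mature chain is also unlikely to disturb its fold. The tag should therefore remain on a normally processed protein.

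Its ten residues add only about 1.2 kDa, which will scarcely be resolved at this size. Glycosylation may broaden the band, and its intensity may vary among lines with plasmid copy number. Because epimastigotes contribute no GP82 of their own, the two antibodies will detect the same molecule, giving bands at matching positions and essentially the size of metacyclic GP82.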